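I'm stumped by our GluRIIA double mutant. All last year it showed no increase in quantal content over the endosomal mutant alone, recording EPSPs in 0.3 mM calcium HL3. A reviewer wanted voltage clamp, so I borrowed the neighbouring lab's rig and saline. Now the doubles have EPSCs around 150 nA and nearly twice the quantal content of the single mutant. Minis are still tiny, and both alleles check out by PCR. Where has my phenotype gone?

My bet is that your phenotype is calcium dependent, and the borrowed saline has hidden it. An EPSC of 150 nA with tiny minis suggests 1 mM calcium or more, as is common for voltage clamp. Some endosomal mutants fail to compensate at 0.3 to 0.5 mM but do so normally near the physiological 1.5 mM, so both results could be right. Ask for their recipe today, including magnesium, since HL3 variants range from 4 to 20 mM.

The quickest test is to clamp both genotypes on their rig in your saline and theirs, using siblings from the same crosses. I'd read the outcome this way:

1. If the defect returns in your saline, the solution explains it. Change only calcium next to confirm that it is the relevant ingredient.

2. If the doubles compensate in both salines, compare EPSPs and EPSCs in the same muscles. GluRIIA minis sit near the noise, and missing the small ones underestimates quantal content, which could have hidden compensation last year. Check the old evoked amplitudes too, because a real failure should leave the doubles' EPSPs far below the single mutant's.

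3. If they now compensate even under your original recording conditions, suspect the stock. PCR can confirm that an allele is present without establishing homozygosity, and won't reveal a suppressor. Check for the endosomal protein, then rebuild the double from outcrossed parents or use an independent allele.

For the paper, record wild type, GluRIIA, the endosomal mutant and the double at about 0.3, 0.5, 0.75 and 1.5 mM calcium with magnesium fixed, since the transition can be abrupt. Aim for ten muscles from at least five larvae each. You need GluRIIA alone to judge whether the doubles' compensation is complete. Failure analysis at lower calcium would add an estimate that doesn't rely on mini amplitude.

Recovery at high recording calcium would suggest that compensation was induced in the living larva but can't be expressed in low calcium. To check, incubate the single mutant in philanthotoxin for 10 minutes at 0.3 mM, then either stay there or switch to 1.5 mM, with untreated controls for each. Record immediately, since induction takes only seconds to minutes. Full compensation only after the switch argues that induction is intact.

If calcium is the answer, show the reviewer both conditions and narrow the claim to a requirement at low calcium, specifically for expression if the switch agrees. Paired-pulse ratios and EGTA-AM sensitivity would then help test for altered release probability or channel coupling.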